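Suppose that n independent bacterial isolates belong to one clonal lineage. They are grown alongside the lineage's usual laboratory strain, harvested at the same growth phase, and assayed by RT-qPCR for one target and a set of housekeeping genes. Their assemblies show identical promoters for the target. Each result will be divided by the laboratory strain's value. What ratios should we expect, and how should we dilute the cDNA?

Identical promoters suggest ratios of one. However, transcription can also depend on methylation, and the restriction-modification systems that supply it often travel on mobile elements outside the clonal core genome.

Let noncarriers of such a system express the target at level L, and carriers at F × L. Dividing by a noncarrying reference gives one for noncarriers and F for carriers. If carriage has prevalence p, about n × p isolates will therefore read F.

A randomly chosen reference would lack the system with probability 1 − p. But laboratory strains are favored for accepting DNA, which restriction obstructs, so convenience enriches for noncarriers. In CC17 group B Streptococcus, p is about 0.91 for SagCOH1II, and F exceeds one for nanR. The readily transformed BM110 lacks this system and sits at L, as a deletion mutant does. About nine isolates in ten should exceed it.

Each term has to be established in practice.

1. Determine the denominator first, since it affects every ratio. Compare the reference's restriction-modification genes with the lineage's, counting only intact coding sequences.
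2. Classify the isolates from their assemblies. Confirm activity with an enzyme blocked by the methylation, which should cut only noncarrier DNA.
3. Ask whether a direct effect is plausible by locating the recognition motif just upstream of the target. Methylation-aware sequencing can verify its modification.
4. Calculate n × p to predict how many isolates will share the carrier level.
5. Estimate F from cDNA dilution series of a carrier and a noncarrier before settling dilutions. With perfect doubling, the carrier's Cq falls by log2(F).
6. Run both controls every time and compare normalized expression by carriage, with isolates as replicates. If noncarriers depart from a noncarrying reference, look for another cause.

For other targets, F may be above or below one, and is often simply one. When reference and isolates share their active systems, the factor cancels.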